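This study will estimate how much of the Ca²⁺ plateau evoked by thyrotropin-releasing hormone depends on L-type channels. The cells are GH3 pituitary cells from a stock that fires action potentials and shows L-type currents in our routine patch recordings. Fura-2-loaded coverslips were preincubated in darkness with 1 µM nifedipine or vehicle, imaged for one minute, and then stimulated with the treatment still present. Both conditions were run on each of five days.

We will compare the nifedipine and vehicle groups directly, using the preincubated recordings as collected. Preincubation can mislead in fibroblasts and some other non-excitable cells, where nifedipine may itself raise Ca²⁺ and there may be no functional L-type channels to block. These cells are excitable and their L-type currents are established, so the conventional design is appropriate and no additional pilot is planned.

For each cell, we will calculate the background-corrected 340/380 ratio and subtract its mean over the minute before stimulation. The plateau will be the mean of this difference from two to four minutes after hormone addition. Peak and resting ratios will also be reported, since blocking spontaneous entry may lower resting Ca²⁺.

Cells will be averaged within coverslips, which will serve as replicates. Treatments will be compared with day as a blocking factor. Fractional inhibition will be 1 − (mean nifedipine plateau / mean vehicle plateau), reported with a confidence interval. A reduced plateau will be read as evidence of an L-type contribution.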